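A Cas12a test is meant to pick out one DNA sequence from a crowd. A guide RNA directs the enzyme's search, but near matches in the crowd detain it. Two guides with equally many near matches can suffer very different delays, probably because one lingers longer at each false stop.

Microscopists meet something similar when they damage DNA with a laser and wait for a fluorescent splicing protein to gather. At low expression almost none arrives, probably because its regular job ties it up. Supply more and it appears. In both cases, a perfectly workable interaction seems to lose out to another demand on the same molecules.

Try that thought on an ion channel.

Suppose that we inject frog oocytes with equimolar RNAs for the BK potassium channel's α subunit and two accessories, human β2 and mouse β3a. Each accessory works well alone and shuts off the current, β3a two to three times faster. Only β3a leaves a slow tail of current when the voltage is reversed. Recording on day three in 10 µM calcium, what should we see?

Once more there are two demands on one resource, and success in isolation says little about how it will be divided. The channel's four accessory sites are the counterpart of the enzyme or the splicing protein. A site given to one accessory is closed to the other, however fast that one would act. An even blend is therefore an unsafe bet, and a missing tail could be mistaken for bad RNA.

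Which accessory prevails cannot be deduced, and the reason remains unexplained. In this system, expect currents much like β2 alone, with almost no tail. Even four times as much β3a brings back only about half of it.

To study the two together, keep β2 and α near parity and supply β3a at 4, 8, 12 and 24 times the β2 dose, using the same stocks and oocyte batch. Then fit one weighting for β2 across all mixtures, expecting roughly four or more, and use the weighted proportions in any test of how the channels assemble.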